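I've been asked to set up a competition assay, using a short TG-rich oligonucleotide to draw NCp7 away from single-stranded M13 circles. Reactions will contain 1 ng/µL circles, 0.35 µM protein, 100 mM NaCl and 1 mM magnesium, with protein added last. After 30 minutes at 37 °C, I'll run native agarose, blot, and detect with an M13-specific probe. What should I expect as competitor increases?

Signal from the competitor might ordinarily obscure the lanes, but my probe will see only M13. What needs thought is that I'm taking a binder away from a chain whose size depends on it. A sprawling polymer pinned together at many points can slip through a gel more easily than the bare polymer. With fewer pins it opens out, and may slow down even as it gets lighter.

My circles amount to about 3 µM nucleotides, so I start near one NCp7 per nine, with the DNA pinned about as tightly as it gets. Successful competition will loosen it. If I expected the familiar drop from a high band to a low one, I could read the actual movement as the oligonucleotide improving binding.

So my prediction is that, without competitor, these dilute, nearly saturated circles in magnesium will run faster than free DNA. An effective competitor should move them back up towards the free position. I'll put protein-free circles on both sides of the series, and include a titration from zero to 0.6 µM NCp7 to calibrate the distances, which I can't calculate beforehand. The gel will be 25 cm of 1% agarose in 0.5× TBE, at 3 V/cm for 17–18 hours. Any smear or well signal I'll log separately as aggregation. If my starting lane smears, I'll dilute protein and circles together before testing competitor.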